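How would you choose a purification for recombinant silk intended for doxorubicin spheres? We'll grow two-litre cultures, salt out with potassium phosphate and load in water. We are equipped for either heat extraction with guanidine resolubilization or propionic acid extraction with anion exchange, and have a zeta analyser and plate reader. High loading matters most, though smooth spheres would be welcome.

Best answer: You're choosing a treatment for dissolved molecules to obtain a property of their aggregate. Packing changes which groups are exposed, so the more promising solution can make the less useful solid. Screening your stocks for negative charge would probably favour heat/guanidine and cost you capacity.

Acid-extracted silk can start out less negative yet give spheres twice as negative, loading about 1.7-fold as much, probably because it folds differently. That's preliminary, so make both. Compare sphere zeta potentials in 10 mM NaCl, and overnight uptake by 1 mg from 1 ml of 25 µg/ml drug.

If acid wins, leave that stock alone. Should smoothness become essential, precipitate with 20% ammonium sulfate, dissolve in 6 M guanidine thiocyanate and dialyze against 10 mM Tris, pH 7.5. Then remeasure the spheres' charge and loading, because the advantage may not survive.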